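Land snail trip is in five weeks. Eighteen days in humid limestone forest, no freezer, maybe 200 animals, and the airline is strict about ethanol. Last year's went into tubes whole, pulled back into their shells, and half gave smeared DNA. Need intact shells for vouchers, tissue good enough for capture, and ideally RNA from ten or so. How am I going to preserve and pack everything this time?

I'll separate tissue from shell on the day of collection, since last year's retracted snails probably rotted before ethanol reached them.

1. For large snails, I'll snip 3 mm pieces from the extended foot. To empty shells, I'll use niku-nuki, a brief dip in hot water followed by easing the body out, practising the timing at home. For tiny species, I'll crack one into preservative and keep another as the voucher.
2. DNA tissue goes into ten volumes of 95% ethanol, changed after a day. If I can't source undenatured ethanol locally, salt-saturated DMSO/EDTA buffer is my nonflammable alternative.
3. RNAlater only protects for about a week at 25°C, so I'll keep the ten RNA animals alive until the last day or two. Thin, unheated slices go into ten volumes, kept cool and frozen on return.
4. Shells get dried and padded in rigid boxes, with pencil labels matching their tissues.
5. Before flying, I'll drain the ethanol and substitute buffer, then double-bag the O-ring tubes with absorbent.

This week I need to order 500 tubes, confirm export and import permits, and get the airline's written approval. I'll also leave trial tissue in each DNA preservative at 30°C for three weeks, which leaves time to run a gel.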